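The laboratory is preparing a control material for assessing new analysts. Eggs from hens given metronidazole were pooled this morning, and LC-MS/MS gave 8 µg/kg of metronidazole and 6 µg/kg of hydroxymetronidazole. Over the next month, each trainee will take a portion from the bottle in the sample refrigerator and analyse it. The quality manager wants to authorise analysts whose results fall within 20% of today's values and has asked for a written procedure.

Divide the pool into single-use tubes and freeze them at −20 °C today. Refrigerated material loses enough residue to make a competent analyst fail.

1. Mix thoroughly, dispense and freeze without delay. Both compounds remain stable for a month frozen, but late freezing restores nothing.
2. Issue one tube per assessment, because repeated thawing and longer storage need separate verification.
3. Do not score refrigerated portions against today's values. After a month, expect roughly 8 × 0.40 = 3.2 µg/kg of parent and 6 × 0.25 = 1.5 µg/kg of metabolite, both far outside tolerance. These factors are uncertain planning figures and cannot supply replacement targets.
4. Have an experienced analyst measure replicate tubes against fresh standards early in the month and again at its end. Divide by today's result to confirm retention. Freshly spiked egg cannot show whether the pool has changed.
5. Apply the 20% criterion once stability is confirmed, and record storage time and temperature on each assessment. A discrepancy can then be investigated as a matter of technique.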